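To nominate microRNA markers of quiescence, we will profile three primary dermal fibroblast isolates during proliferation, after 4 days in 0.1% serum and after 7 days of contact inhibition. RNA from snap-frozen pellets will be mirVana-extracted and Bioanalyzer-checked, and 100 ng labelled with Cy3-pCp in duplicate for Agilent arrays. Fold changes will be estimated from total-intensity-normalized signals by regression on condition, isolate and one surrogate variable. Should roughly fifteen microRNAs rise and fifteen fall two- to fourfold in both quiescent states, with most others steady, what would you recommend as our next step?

I first wonder whether the chemistry could manufacture this pattern. Extraction, Cy3-pCp ligation and hybridization all favor some sequences, but each microRNA is compared with itself, so those preferences largely cancel. Snap-freezing and the Bioanalyzer check make condition-specific degradation large enough to give twofold changes unlikely.

Serum does more than drive growth, since it also carries bovine microRNAs. However, contact-inhibited cells ordinarily remain in full serum, so carryover would not explain changes shared by both quiescent states.

Then I consider the fixed 100 ng input and total-intensity scaling. Quiescent cells can contain less ribosomal RNA, and a few abundant microRNAs can pull the total. Either would shift most signals together, whereas here most stay steady and similar numbers move each way. That supports real, selective changes in relative abundance, although it doesn't give copies per cell.

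I would take these roughly thirty microRNAs forward as candidates and confirm the strongest risers and fallers by RT-qPCR, ideally in fresh isolates, normalizing to several microRNAs that stayed steady. I expect most to confirm. I would then check that they reverse after serum restoration or replating, alongside EdU incorporation, to select the best markers of reversible arrest.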